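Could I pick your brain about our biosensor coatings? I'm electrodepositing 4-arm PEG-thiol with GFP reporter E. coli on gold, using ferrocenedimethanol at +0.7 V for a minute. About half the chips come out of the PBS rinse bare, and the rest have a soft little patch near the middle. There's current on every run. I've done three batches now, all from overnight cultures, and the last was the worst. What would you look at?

My first suspect is the PEG-thiol. Soft patches that worsen with each batch suggest it's oxidizing in storage, leaving too few free thiols to crosslink and grip the gold. The mediator gives current whether or not anything gels. Dissolve fresh powder just before use, aiming for 50 mg/mL PEG and 5 mM mediator after adding cells, in 0.1 M phosphate at pH 7.4. If Ellman's assay shows the powder is well below its specified thiol content, replace it and store aliquots dry at -20 °C, warming them before opening.

Next I'd look at the mediator and cells. If your final mediator concentration is around 2 mM or less, raise it to 5 mM before adding time. E. coli probably reduce the oxidized mediator before it can link thiols, so a weak supply makes little gel even at modest cell densities. Overnight cultures also vary in density, and spent medium can shift the pH and interfere with crosslinking. Wash them twice in deposition buffer and use a final OD600 of about 1.

Third is dirty gold, which lets a good gel slide off. For gold on glass or silicon, use a solvent rinse and 10 minutes of UV-ozone shortly before coating. Rinse gels by dipping, since a jet of PBS can peel them.

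To separate these, run fresh PEG without cells, with washed cells, and with your usual cell preparation, on three cleaned chips each. Add a set with the cell-free mix on chips prepared your usual way. If only that set fails, it's the surface. If only your usual cell preparation fails, it's carryover or cell loading. If both sets with cells fail while cell-free gels hold, suspect too little mediator. If everything works, your old solution was probably responsible. Look before rinsing, too, to see whether the gel never formed or came off.

If even the cell-free gels are poor, run a cyclic voltammogram in mediator alone. The peaks should center near +0.2 to +0.25 V versus Ag/AgCl, making +0.7 V ample, and a large shift points to the reference. If that looks normal, check that the drop covers all three electrodes and try two to three minutes at 100 mg/mL. Failing that, get a new lot of PEG.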